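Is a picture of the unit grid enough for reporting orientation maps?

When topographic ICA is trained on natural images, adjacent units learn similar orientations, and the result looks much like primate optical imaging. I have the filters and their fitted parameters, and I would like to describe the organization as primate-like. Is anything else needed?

Yes, you need the map in image coordinates. Put a dot at every unit's fitted center, color it by orientation, and leave it unsmoothed. Test whether similar orientations gather more tightly than random points do, using shuffled orientations to control for uneven placement.

A grid is a fair substitute for cortex only when it tracks visual position smoothly throughout. Topographic ICA does that just locally, so faraway clusters can assign conflicting orientations to one spot. Expect your dots to look like confetti, and claim primate-like organization only if domains survive.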